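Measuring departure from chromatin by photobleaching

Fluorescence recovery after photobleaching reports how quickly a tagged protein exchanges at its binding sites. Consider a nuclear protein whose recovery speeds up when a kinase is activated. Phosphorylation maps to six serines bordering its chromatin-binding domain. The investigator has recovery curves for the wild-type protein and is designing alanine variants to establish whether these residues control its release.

Image subset mutants alongside the six-alanine variant from the outset. Replace the best kinase-consensus serines together and in overlapping pairs, then compare recovery at matched expression, before and after kinase activation. Pursue the variant that stays bound longest.

Complete replacement alone is unreliable because it may weaken chromatin binding. The resulting fast recovery resembles successful release, whereas a subset mutant may remain attached and expose the requirement for phosphorylation. The frequency of this effect is unknown. Unusually fast exchange of the six-alanine protein while the kinase is inactive would point to it.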